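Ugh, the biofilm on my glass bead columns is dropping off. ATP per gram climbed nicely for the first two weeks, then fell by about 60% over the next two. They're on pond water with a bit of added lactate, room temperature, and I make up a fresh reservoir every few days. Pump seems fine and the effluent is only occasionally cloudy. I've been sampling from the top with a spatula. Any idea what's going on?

My best bet is that the sampling is causing much of the drop. The top of a downflow column gets the most food and carries the most biomass, so each scoop removes the richest beads, exposes poorer ones and knocks film off their neighbours. Smooth glass holds biofilm weakly, which makes this worse. Compare an undisturbed spot, or ideally an untouched column, with your usual spot at the same depth. If it reads much higher, switch to sacrificial columns or small mesh bags of beads that you can lift out.

Next most likely is that the feed is being eaten before it arrives. Lactate in pond water at room temperature can disappear within a day, especially once the bottle and tubing are colonised, and starved cells lose ATP quickly. Measure lactate or DOC at the column inlet with a fresh reservoir and again just before changing it. If it falls, clean the bottle, replace the tubing and dose sterile lactate separately, close to the inlet. Always sample at the same point in the reservoir cycle, too.

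The third candidate is grazing, since protozoa and rotifers from pond water often catch up after a couple of weeks. Look at a fresh wet mount of bead washings at 100 to 400 times magnification. A few grazers are normal, but if it is teeming, filter the feed to about 1 micron and restart with clean beads, as filtering won't remove those already established.

Sloughing could also contribute, given the occasional cloudiness. Look for flocs in that effluent and check its dissolved oxygen. If it is below about 2 mg/L, aerate the feed or reduce the lactate, and check that no bubbles are passing through the bed.

I'd do the wet mount and the undisturbed sample today, with an ATP standard alongside to exclude fading reagent. If everything checks out, you are probably seeing an early overshoot settling down, so give it another two weeks. Sintered glass will hold more film if you need it.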